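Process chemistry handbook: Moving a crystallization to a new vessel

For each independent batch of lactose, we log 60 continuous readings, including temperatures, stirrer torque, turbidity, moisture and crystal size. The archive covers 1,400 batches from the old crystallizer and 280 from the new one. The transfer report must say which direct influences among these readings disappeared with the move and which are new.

1. Plan two analyses. A faint influence common to both vessels may be detectable only in the longer record, so simply overlaying two causal graphs exaggerates what disappeared.
2. Build three collections of graphs, each from many random draws: A from 1,400 old batches with replacement, B from 280 new batches with replacement, and C from 280 old batches without replacement. For each edge, tally its share of each collection.
3. Score vanished influences as share in A minus share in B. Their evidence lies in the old record. Substituting C would remove some false alarms, but usually at a greater cost in missed changes.
4. Score new influences as share in B minus share in C. Their evidence lies in the new record, which matching leaves intact. Expect AUROC to equal or exceed what subtracting A gives, though subtracting A may give better precision.
5. Rehearse both options on simulated vessels with known differences and these batch counts, then choose thresholds. Support comes mostly from sparse, linear Gaussian systems, and the effect of unlogged common causes is untested.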